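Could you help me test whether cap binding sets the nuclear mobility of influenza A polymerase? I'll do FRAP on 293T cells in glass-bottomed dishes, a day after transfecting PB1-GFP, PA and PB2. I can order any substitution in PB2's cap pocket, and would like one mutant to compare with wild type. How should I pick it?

With only one mutant, everything it disrupts will be attributed to your target, and interdependent functions often fail together. Deleting ATP synthase's catalytic part in Zymomonas bacteria, for example, inexplicably impairs other ATP production too, flattering the synthase's contribution.

Your readout mainly reflects contacts with slow partners, so accidentally weakening one would make cap binding look like a brake.

Avoid F363A. It builds normal trimers but loses most RNA polymerase II (Pol II) association, probably explaining part of its roughly fourfold greater mobility. Begin with F404A, which keeps Pol II and wild-type speed. Check your version by pulling down PB1 and blotting for serine-5-phosphorylated Pol II per complex. Its cap defect varies between labs, so demonstrate loss of both direct cap binding and cap-dependent transcription before drawing anything from unchanged recovery.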